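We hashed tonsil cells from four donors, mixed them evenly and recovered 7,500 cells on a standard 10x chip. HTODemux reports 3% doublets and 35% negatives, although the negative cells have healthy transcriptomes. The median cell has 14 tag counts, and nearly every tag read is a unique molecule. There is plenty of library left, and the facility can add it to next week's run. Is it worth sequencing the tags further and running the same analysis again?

Most people would order more tag reads first, and here that is the right choice. Extra depth becomes a concern when counts go from hundreds into the thousands, where HTODemux and GMM-Demux can start calling good singlets doublets. Your median is 14, far below the roughly 100 at which most callers perform well. Many of your cells simply have too few counts to classify, and the scarcity of duplicate reads shows that there are more molecules to find.

Order enough to bring the total to about ten times your current tag reads, which should put you around 100 counts per cell or a little above, allowing for duplicates. Count both runs together so that repeated molecules are collapsed, and rerun HTODemux as usual.

Expect fewer negatives and more singlets. Your recovery implies about 6% doublets overall, and with four equal donors three quarters of those carry two different tags. A rise from 3% toward 4.5% would therefore be consistent with real doublets becoming detectable. After your normal quality checks, carry on with the singlets.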